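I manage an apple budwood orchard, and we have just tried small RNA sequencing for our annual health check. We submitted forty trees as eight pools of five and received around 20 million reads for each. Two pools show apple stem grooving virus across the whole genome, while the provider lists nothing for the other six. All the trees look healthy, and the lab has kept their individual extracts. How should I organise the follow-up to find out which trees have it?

Include all eight pools in the follow-up. Retesting just the ten trees behind the two hits could leave many carriers in your orchard. The sequencer sees fragments made when a tree silences a virus, and some infected plants make very few. Even five infected trees together may give an apparently clean library, however strong the signal from their neighbours.

First, have the lab check its RT-PCR primers against your assembled viral sequences. Then run every pool with positive and negative controls. Sequence the products to exclude host bands, and re-extract any unexpected positives to check for contamination.

Next, test all five trees in each pool that amplifies. Those tests identify your carriers and give you the count. Healthy foliage does not clear a tree, and a high read count does not reveal how many in a pool are infected.

Until then, mark the thirty trees in the six unreported pools as undetermined. The evidence on miss rates is limited and may not apply to apple, but your paired results will show how sequencing performed here.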